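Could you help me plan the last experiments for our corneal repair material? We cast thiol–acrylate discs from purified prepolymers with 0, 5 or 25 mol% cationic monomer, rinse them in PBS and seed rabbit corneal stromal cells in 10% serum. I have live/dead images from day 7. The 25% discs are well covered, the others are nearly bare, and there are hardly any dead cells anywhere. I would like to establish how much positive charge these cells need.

Dialyze the cured discs for several days and compare them with rinsed discs before naming any charge requirement. Even with purified prepolymers, a rinsed gel can suppress colonization, probably through unbound polymer or residual solvent. Strong charge can mask this, so even a roughly tenfold advantage may disappear after cleaning. Your low dead counts are no reassurance, because unattached cells wash away.

1. Divide all three formulations into rinse-only, rinse-plus-ethanol and dialysis-plus-ethanol groups. The middle group matters because ethanol may itself extract residues. Stagger casting so everything is seeded together.
2. Dialyze against a large excess of water, changed daily. The minimum time is unknown, so extend it until counts on the 0% discs stop rising.
3. Give both ethanol groups one hour in 70% ethanol. Wash every disc three times in sterile PBS, then equilibrate in medium for one hour at 37°C.
4. Recheck stiffness and swelling in PBS on spare discs, since ester crosslinks can hydrolyze.
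5. Seed at least three biological replicates alongside tissue culture plastic. Count after a few hours to capture attachment. On days 3 and 7, measure live density, spread area and circularity (4π × area/perimeter²).
6. Divide each cationic density by the neutral density within each treatment. Test the charge-by-purification interaction by two-way ANOVA on the biological replicates.

If the ratios approach one because the 0% discs improve, your cells do not require a cationic network. Look closely at the 5% discs, where cells may stay rounded even after numbers recover. If the gap survives, your case for charge is much stronger.

The evidence for this effect is narrow and no leachable has been identified. Corneal cells may still need adhesive motifs, so let your own comparison decide. Until then, describe the charge effect only for the gels as prepared.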